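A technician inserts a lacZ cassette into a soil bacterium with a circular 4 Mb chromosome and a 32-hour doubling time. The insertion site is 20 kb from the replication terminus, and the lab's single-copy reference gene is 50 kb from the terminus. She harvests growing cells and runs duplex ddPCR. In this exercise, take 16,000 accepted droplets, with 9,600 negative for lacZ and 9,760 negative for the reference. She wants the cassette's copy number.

**1. Is the lab's reference suitable for DNA from these growing cells?**

Yes. A reference misleads when it and the insert lie at very different distances from the origin, because partly replicated chromosomes carry extra copies of the earlier locus. That can matter even in slow growers. Here, however, both loci lie beside the terminus and are copied at almost the same moment.

Each chromosome arm is about 2,000 kb, so their fractional distances from the origin differ by only 30/2,000, or 0.015. Even if replication took the entire doubling time, the ratio would shift by a factor of 2^0.015, which is about 1%. She can use her usual reference without a new assay or positional correction.

**2. What copy number do the droplets give?**

She first checks that positive and negative droplets separate clearly, that the no-template control is clean, and that the parent strain gives no lacZ signal. She then converts each negative fraction to mean copies per droplet, which allows for droplets holding more than one molecule.

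For the cassette, λ = −ln(9,600/16,000) = 0.511.

For the reference, λ = −ln(9,760/16,000) = 0.494.

The ratio is 0.511/0.494, or about 1.03. Droplet volume and dilution cancel because both targets were measured in the same well. The 95% counting uncertainty is roughly ±0.04, so the result agrees with one copy and is far from two.

**3. What should she report, and what remains to be done?**

She should report one cassette per chromosome, giving the ratio and the reference used. Repeating the measurement on independent cultures will show the scatter from extraction and handling. PCR across the whole locus, or sequencing, will confirm that the cassette is intact and in the intended place. Had the ratio been reproducibly well above 1, replication could not have explained it, and she would have tested for retained vector or another insertion.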